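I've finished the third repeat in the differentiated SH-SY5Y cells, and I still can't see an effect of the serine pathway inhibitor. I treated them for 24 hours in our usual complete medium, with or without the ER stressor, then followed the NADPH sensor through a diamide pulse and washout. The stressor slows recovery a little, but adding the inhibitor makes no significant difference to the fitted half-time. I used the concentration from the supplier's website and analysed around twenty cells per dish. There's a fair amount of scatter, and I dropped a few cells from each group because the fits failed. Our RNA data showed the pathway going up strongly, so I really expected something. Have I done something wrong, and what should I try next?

You haven't obviously done anything wrong, but this design could easily miss a real contribution. My first suspect is the complete medium. Assuming your inhibitor targets serine synthesis, the cells can bypass it by importing serine, which is about 0.4 mM in DMEM. Twenty-four hours also gives them time to switch NADPH sources.

Next time, apply the stressor as usual, then add inhibitor for only the last hour and throughout imaging. Do this in serine- and glycine-free medium, with dialysed serum if needed, alongside dishes with both added back. Include unstressed and vehicle controls. An effect that disappears with add-back would implicate serine supply.

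The supplier's concentration may also be inadequate in your cells. Try threefold below and above it, watching viability, and if possible confirm reduced serine labelling from carbon-13 glucose. If you're using NCT-503, include its inactive control compound because it has off-target effects.

The pentose phosphate pathway may also be masking a smaller contribution. Include a G6PD inhibitor, such as G6PDi-1 at around 50 µM, as a positive control, then try your drug on top of a partially effective dose. If the positive control doesn't slow recovery, check the washout speed and whether diamide saturates the sensor.

Before doing any of this, check where your existing curves level off. Serine supplies NADPH through folate cycling, and blocking that route can leave recovery incomplete without changing its half-time. That may not hold in your cells, but it's easy to check. Refit with a free plateau, compare each plateau with its pre-diamide baseline, and measure half-time against each cell's own recovery.

Look at the cells you dropped, too. Fits often fail because cells never recover, so you may have removed the strongest responders. Reanalyse them all using the fraction recovered at a fixed late time, excluding only technical failures. Average per dish, treat the three repeats as your sample size, and look at the confidence interval, which may still allow a sizeable effect.

If the drug hits its target, the positive control works and you still see nothing in either rate or plateau, I'd accept that serine synthesis isn't limiting recovery here. That wouldn't contradict your RNA data, since ER stress induces these genes through ATF4, and the serine may be going into protein or glutathione instead.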